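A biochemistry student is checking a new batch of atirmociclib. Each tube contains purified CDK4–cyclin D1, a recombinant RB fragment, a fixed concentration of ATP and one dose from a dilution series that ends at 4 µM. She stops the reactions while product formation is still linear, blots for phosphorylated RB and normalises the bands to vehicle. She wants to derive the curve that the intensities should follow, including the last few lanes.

In cultures, micromolar atirmociclib can partly restore proliferation proteins, probably because inhibition of other CDKs strands cells in G2/M. These tubes contain one kinase and no cells, so that cannot happen.

Band intensity is proportional to product, and hence to rate. ATP competition gives v = Vmax[ATP]/([ATP] + Km(1 + [I]/Ki)), where [I] is free inhibitor. Dividing by the vehicle rate gives:

relative signal = 1/(1 + [I]/IC50), with IC50 = Ki(1 + [ATP]/Km).

This only decreases. She should fit the ordinary inhibition curve and expect the final lanes to approach background.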